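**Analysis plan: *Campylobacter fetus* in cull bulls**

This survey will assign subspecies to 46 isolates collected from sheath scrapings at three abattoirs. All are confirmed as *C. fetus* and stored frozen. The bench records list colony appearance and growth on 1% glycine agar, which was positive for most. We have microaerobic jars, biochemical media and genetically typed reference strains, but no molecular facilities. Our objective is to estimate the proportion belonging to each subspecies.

**Decision rule.** We will assign subsp. *fetus* only where clear growth occurs above 1.1% glycine. The existing positives are insufficient, because *venerealis* can withstand up to 1.1% and would be undercounted.

**Measurement.** Each isolate will be adjusted to McFarland 1 and plated in duplicate on 0, 10, 11, 12, 13 and 15 g of glycine per liter of finished medium, blood included. After three microaerobic days at 37°C, we will record the highest concentration supporting growth. We will also test selenite reduction and H2S production in cysteine medium.

**Classification.** Isolates positive in both reactions will count as *fetus* if they grow above 11 g/L (1.1%), and otherwise as *venerealis* biovar intermedius. Those negative in both, without growth above 1.1%, will count as classical *venerealis*. Other or borderline patterns will be repeated.

**Verification.** The threshold has limited support and our spacing is unvalidated. Each batch must therefore grow all three reference types without glycine, and only *fetus* above 1.1%. Proportions will be reported as presumptive, and *venerealis* isolates referred for genetic confirmation.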